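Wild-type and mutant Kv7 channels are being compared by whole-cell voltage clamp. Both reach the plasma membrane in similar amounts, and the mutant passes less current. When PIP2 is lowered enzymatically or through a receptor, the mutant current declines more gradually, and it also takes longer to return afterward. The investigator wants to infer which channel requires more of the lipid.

The mutant starts with less current from a similar number of channels, which tighter binding alone would not predict.

Write a toy model for the lipid-bound fraction: db/dt = aP(1 − b) − db₀, where P is available PIP2, a is the association constant, and the loss term db₀ equals an unbinding rate r times b. At rest, b = P/(P + r/a). Baseline thus depends on the ratio r/a, whereas decay after lipid removal depends on r. Lowering r, and lowering a even further, produces a lingering current from an undersupplied channel. Any brief depletion can be fooled.

To probe the ratio, increase P and let the system settle. Transfect equal channel DNA with or without PIP5K, measure pA/pF at a saturating voltage, and divide the kinase group's mean by the untreated mean. A greater quotient than in matching wild type, with full restoration of current, supports a higher requirement. Incomplete restoration leaves other defects possible.

Report decay and recovery half-times separately, without deriving a binding constant. This explanation is unproven and ignores gating, so check the ordering by applying graded diC8-PIP2 to inside-out patches.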